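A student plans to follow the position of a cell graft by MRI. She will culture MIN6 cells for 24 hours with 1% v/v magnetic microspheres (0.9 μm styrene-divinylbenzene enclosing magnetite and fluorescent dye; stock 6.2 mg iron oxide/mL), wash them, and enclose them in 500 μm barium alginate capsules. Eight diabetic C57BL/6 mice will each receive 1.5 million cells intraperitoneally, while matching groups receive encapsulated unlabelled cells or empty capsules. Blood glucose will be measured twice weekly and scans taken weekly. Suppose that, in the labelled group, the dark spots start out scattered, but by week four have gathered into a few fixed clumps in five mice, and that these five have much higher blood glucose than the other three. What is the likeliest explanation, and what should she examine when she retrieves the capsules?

I start with what alginate encapsulation was developed for: islets, which barely divide, so their volume and oxygen demand stay roughly constant. MIN6 cells are a proliferating insulinoma line. Over four weeks they could crowd the capsules, develop necrotic centres or break out. Could the clumps therefore be tumours? Escaped cells might grow in C57BL/6 mice, their strain of origin, but a substantial insulinoma should drive glucose down. These five mice have high glucose, so growth is more plausible as a source of inflammatory debris than as the clumps themselves.

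I also wonder whether the spots still represent the graft. Division dilutes the iron per cell, but the 0.9 μm particles remain inside an intact capsule, even after the cells die. They should therefore mark position, though not viability. Macrophages could carry off released particles, but relocating most of the signal would require widespread rupture, which is unlikely with sturdy barium alginate.

Could the capsules simply have settled? Free capsules should shift between scans, and settling alone explains poorly why those particular mice have worse glucose control. Adhesion explains both observations.

My likeliest reading is pericapsular fibrotic overgrowth. Macrophages and fibroblasts have stuck the capsules to one another and to the omentum or other surfaces, restricting oxygen, nutrient and insulin exchange until the graft fails. At retrieval, I would have her record the fraction recovered freely by lavage, match adherent clumps to the scans, and excise them with the surrounding tissue. She should score overgrowth and stain for collagen, macrophages and myofibroblasts, then compare viability and glucose-stimulated insulin secretion in free and adherent capsules. The same sections can reveal rupture, cell outgrowth and whether the fluorescent particles remain inside. Similar overgrowth on empty capsules would implicate the alginate, overgrowth in both cell groups would implicate the cells, and an excess in the labelled group would implicate the microspheres.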